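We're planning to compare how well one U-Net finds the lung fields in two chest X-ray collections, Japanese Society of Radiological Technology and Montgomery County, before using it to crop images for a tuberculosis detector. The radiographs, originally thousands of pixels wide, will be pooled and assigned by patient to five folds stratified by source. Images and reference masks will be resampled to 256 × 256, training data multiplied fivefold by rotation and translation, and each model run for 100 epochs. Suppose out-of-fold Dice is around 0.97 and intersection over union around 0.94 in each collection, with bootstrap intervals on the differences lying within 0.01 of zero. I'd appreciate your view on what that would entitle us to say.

I start with what Dice responds to: shared pixels, most of which lie in the easy interior of the lungs. Could I get 0.97 from a network that never found a lung boundary? Chests are positioned similarly, so a fixed average mask might score roughly 0.8, but 0.97 implies an average boundary error of only a pixel or two at this resolution. That requires following individual anatomy. An intersection over union of 0.94 is essentially the same measurement converted, so I wouldn't count it as separate support.

Could recognising the source produce the agreement? The collections look different, and the network may learn each one's appearance and annotation habits. It still has to outline unseen patients correctly, provided augmented copies stay with their training originals. This limits the claim to sources represented in training without undermining the comparison.

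What could the average hide? Losing an opacified apex amounting to 4% of lung area costs only about 0.02 Dice in that image, and barely moves the mean. That leaves your comparison intact, but matters for cropping, so I'd inspect the worst Montgomery tuberculosis cases, since the Japanese collection contains nodules and normal chests. A padded bounding box should absorb small edge errors.

I think you could say that this U-Net, trained on both collections, segments held-out patients accurately and about equally well in each, with mean overlap differing by no more than about 0.01 at 256 × 256. That reasonably supports cropping similar images. Performance at a new hospital and any benefit to tuberculosis detection remain separate questions.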